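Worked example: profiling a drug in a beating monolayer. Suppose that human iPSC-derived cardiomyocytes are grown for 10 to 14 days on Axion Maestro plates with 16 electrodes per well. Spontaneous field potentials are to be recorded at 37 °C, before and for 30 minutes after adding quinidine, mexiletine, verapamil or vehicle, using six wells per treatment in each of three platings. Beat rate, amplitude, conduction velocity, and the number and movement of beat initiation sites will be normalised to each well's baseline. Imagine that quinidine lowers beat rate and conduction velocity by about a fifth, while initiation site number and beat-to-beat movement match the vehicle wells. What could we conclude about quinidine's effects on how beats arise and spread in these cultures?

Let's draw the well first. Our sixteen electrodes form a four-by-four grid roughly a millimetre across, under a cell sheet that is usually several millimetres wide. Any electrode can count beats in a coupled sheet, so rate is secure. The initiation site, however, is simply assigned to whichever electrode fires first.

Now we put a pacemaker outside the grid, where most of the cells lie. Its wave arrives at an edge or corner electrode. We can move that pacemaker a millimetre further out, or add a second on the same side, and the same electrode may still fire first. We would notice a switch to the opposite side, but could miss substantial changes. Baseline and vehicle comparisons cannot cancel this error, because both stable and shifting origins can return the same reading.

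Conduction velocity is better supported, since it comes from delays across known distances. Geometric error largely cancels against baseline if the wave keeps its direction and shape, which we can check in the activation maps. The treated wells also differ in beating more slowly, but that generally allows more sodium channel recovery and less use-dependent block. It is unlikely to create a 20% slowing, whereas quinidine's sodium channel block readily explains one.

We can conclude that quinidine slows spontaneous beating and local conduction by about a fifth. We cannot conclude that it leaves the number or stability of initiation sites unchanged, or that spread slows uniformly, only that this array detected no change in where beats first reached it. We should check how often the earliest electrode lies on the perimeter, then use whole-sheet optical mapping or a dense array covering the culture to find out whether the origins actually change.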